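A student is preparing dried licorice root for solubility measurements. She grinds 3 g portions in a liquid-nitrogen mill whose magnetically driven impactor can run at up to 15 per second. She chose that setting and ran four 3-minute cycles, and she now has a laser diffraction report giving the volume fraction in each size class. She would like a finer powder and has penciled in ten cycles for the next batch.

**Question 1. Why might ten cycles disappoint her?**

She has assumed that the fastest setting grinds best. Size can instead fall and then rise as rate increases, leaving root roughly twice as coarse at the maximum as at an intermediate setting. Above the best rate, size can stall despite further milling, and very long runs may increase it.

**Question 2. What should she do first?**

She should compare 8, 10, 12 and 15 per second on new 3 g portions. Every run gets 5 minutes of precooling and four 3-minute cycles separated by 1-minute rests. From each report she calculates D[3,2] = 1/Σ(vᵢ/dᵢ), using volume fractions vᵢ and diameters dᵢ. She looks for the lowest value and checks that the 90th-percentile diameter is also small.

**Question 3. When should she adjust the time?**

Once she has a best rate, she tries cycles of 1 to 5 minutes there and takes the shortest on the plateau. Evidence for any particular optimum is thin, so she verifies the winner and adjacent rates on independent loads.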